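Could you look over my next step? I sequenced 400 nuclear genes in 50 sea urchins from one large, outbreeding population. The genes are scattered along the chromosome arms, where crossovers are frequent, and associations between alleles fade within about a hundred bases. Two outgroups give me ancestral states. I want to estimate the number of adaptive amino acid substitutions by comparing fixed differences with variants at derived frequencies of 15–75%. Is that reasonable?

Yes, go ahead with that window. The upper cutoff becomes a concern in sequences that do not recombine. There, a sweep carries weakly deleterious mutations across the entire linked region towards fixation, and dropping high-frequency variants conceals that contribution to divergence. Your genes cross over frequently and associations decay over very short distances, so favourable alleles readily separate from harmful neighbours.

Here is the plan:

1. Total the non-synonymous and synonymous substitutions on your lineage, calling them kA and kS.
2. Total the non-synonymous and synonymous polymorphisms at 15–75%, calling them PA and PS. With 100 sampled chromosomes, that means 15 to 75 derived copies.
3. Calculate a = kA − kS × PA/(PS + 1). Divide by kA if you also want the adaptive proportion.
4. Resample genes with replacement for a confidence interval, and publish the four counts alongside it.

Keep your lower cutoff, because rare variants include many harmful ones that will never fix. Some persist above 15%, so the estimate may be somewhat low, as is usual for this calculation.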